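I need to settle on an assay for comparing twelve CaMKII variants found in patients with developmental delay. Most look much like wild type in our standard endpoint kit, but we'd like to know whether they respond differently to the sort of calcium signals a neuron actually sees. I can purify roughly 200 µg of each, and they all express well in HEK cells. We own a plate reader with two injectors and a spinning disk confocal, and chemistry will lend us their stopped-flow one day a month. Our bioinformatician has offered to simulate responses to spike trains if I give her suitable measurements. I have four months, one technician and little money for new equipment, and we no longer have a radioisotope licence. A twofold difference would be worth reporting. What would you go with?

I'd measure calmodulin binding and release kinetics on the stopped-flow, add a continuous activity assay on the plate reader, and have your bioinformatician simulate the spike trains. Endpoint kits usually saturate calcium and calmodulin, hiding the differences that set frequency response.

- In month one, purify the proteins and set up a pyruvate kinase/lactate dehydrogenase assay at 340 nm. Start with 10 nM kinase subunits, 200 µM syntide-2, 1 mM ATP, 10 mM magnesium, 1 mM PEP and 0.2 mM NADH. Titrate calmodulin, then EGTA-buffered calcium. Use the first stopped-flow day for wild type.
- In months two and three, measure release by mixing about 0.2 µM kinase and labelled calmodulin in calcium with excess EGTA, with and without prior T286 autophosphorylation. Measure association at four concentrations too. Dansyl-calmodulin is inexpensive, but check its signal first.
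- Alongside this, measure T286 autophosphorylation by injecting calcium, then EDTA/EGTA about 1 to 60 seconds later, and blotting for phospho-T286. Cool all the reactions if wild type is too fast to resolve.
- In month four, repeat the best hits with fresh preparations and test the predictions with alternating calcium and EGTA injections. Buffer with 50 to 100 mM HEPES and check the pulses with a dye, since chelation releases protons and EGTA accumulates.

Ask your bioinformatician to model calcium binding to each calmodulin lobe kinetically and let partly loaded forms bind kinase. Brief spikes rarely fill both lobes, so calculating fully loaded calmodulin from an equilibrium curve can greatly overestimate autophosphorylation.

Your 200 µg is about 3.7 nmol of subunits, so fifty shots using 100 µL at 0.4 µM consume over half. Budget the association series carefully. Include wild type every day, with T286A as a control, and use three independent wild-type preparations to establish that you can resolve twofold changes.

Camui FRET imaging in HEK cells is the better choice for variants that purify poorly, although it reports conformation and the calcium signals are much slower than a neuron's. If the stopped-flow signal disappoints, the timed injections alone can still rank the variants.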